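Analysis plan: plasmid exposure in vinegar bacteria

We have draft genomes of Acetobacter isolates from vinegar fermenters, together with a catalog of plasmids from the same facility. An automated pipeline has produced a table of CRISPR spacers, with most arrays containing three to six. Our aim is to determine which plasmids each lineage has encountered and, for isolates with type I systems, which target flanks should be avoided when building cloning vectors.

The customary first move would be to search the spacer table directly and keep nearly perfect matches. We will postpone that search because finders can leave part of the repeat on every spacer in a short array. Eight such bases add about six mismatches, making a targeted plasmid appear untargeted. On the 5′ end, they also conceal the adjacent motif within the apparent match.

We will retrieve arrays with their surrounding DNA, group them by repeat family, and orient them against characterized relatives. Distinct spacers will be lined up from each end and scored for the commonest base's frequency per column. Any run of several nearly invariant terminal columns will be reassigned to the adjoining repeat, with the outermost repeat extended equally. Internal repeats must then agree. Families with variable spacer ends and complete repeats will remain unchanged. Because the error's frequency is unknown, every family will be inspected, even when its arrays have identical calls.

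Only then will we search, excluding arrays and counting mismatches across entire spacers. Motifs will require several independent spacers and remain provisional pending interference tests.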